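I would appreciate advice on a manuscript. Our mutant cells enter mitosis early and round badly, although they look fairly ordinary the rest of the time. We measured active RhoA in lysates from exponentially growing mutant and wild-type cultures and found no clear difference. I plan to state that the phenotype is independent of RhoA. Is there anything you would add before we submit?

Your phenotype appears around mitotic entry, but your lysates mostly contain cells from other stages, which could conceal excess RhoA activity in G2. Before making that claim, assay both genotypes as asynchronous, G1/S and G2 populations. Use double thymidine for G1/S and start with approximately 9 µM RO-3306 for 16–20 hours for G2, verifying similar enrichment. Collect the G2 cells without any recovery period, or your mutant may run ahead into mitosis. Base your conclusion on the genotype comparison within each population, repeated independently at least three times.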